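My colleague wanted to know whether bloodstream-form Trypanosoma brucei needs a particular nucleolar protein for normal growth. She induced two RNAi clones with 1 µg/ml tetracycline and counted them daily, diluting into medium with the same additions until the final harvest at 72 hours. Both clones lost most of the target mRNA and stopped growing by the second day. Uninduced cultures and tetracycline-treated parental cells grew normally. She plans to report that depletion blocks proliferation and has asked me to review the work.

Curves like these arise when tetracycline releases the repressor, double-stranded RNA is made, and the target protein falls below what the cells need to divide. A generous dose keeps that process running throughout the experiment.

The size of the dose becomes a concern when cells are washed and asked to recover. Leftover inducer could then prolong knockdown and make a reversible arrest look permanent. For that question, one would titrate doxycycline around 300 pg/ml and use the lowest concentration that gives full arrest.

Her cultures, however, received tetracycline at every dilution until harvest. Nothing in her conclusion depends on RNAi switching off, so there is no carryover to worry about. The standard 1 µg/ml is appropriate, and she has no reason to change inducer or search for a minimum dose.

Her controls also fit the claim. The parental culture shows that tetracycline alone does not explain the defect, the two clones agree, and the mRNA measurement confirms knockdown. She should plot cumulative growth, corrected for dilution, and report the result as planned.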